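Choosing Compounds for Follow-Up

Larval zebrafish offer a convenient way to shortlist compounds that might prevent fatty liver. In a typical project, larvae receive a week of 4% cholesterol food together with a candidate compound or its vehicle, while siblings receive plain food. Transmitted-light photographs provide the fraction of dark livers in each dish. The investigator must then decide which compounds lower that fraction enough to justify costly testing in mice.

A trustworthy shortlist requires fasting every group for about 48 hours in clean water before photography. Opacity is still developing in larvae fasted for a day or less, so up to roughly a third of responders can look protected without any treatment. After two days, nearly all cholesterol-fed vehicle larvae should be dark, making clear livers more informative. Rank compounds against that baseline, provided equally fasted plain-food siblings stay clear. Since evidence for the interval is sparse, first confirm it by imaging untreated individuals at 0, 24 and 48 hours.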